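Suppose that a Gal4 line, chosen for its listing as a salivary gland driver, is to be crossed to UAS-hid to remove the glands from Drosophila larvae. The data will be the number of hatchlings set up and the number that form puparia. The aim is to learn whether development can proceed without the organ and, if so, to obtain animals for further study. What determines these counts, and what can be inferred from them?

Start with how a puparium enters the count. A hatchling inherits a driver, expresses hid wherever and whenever that driver is active, and survives the consequences. The fraction pupariating, puparia divided by hatchlings, therefore describes a particular cross under particular conditions.

The choice of driver can decide the outcome. AB1-, C147-, T155- and 34B-Gal4 all give no surviving larvae with UAS-hid. The third-chromosome, GawB-derived hsp70-Gal4, without heat shock, gives larvae with no detectable glands that can pupariate. A count of zero thus cannot by itself establish that the organ is required. Equally, a high count means little unless the glands have really gone. Each step of the procedure follows from these points.

First, we need a reference that can yield survivors. Run that hsp70-Gal4 insertion beside the intended driver. Shared GawB ancestry does not make another line equivalent, since the four lethal drivers have it too.

Second, we need to know where each driver acts. Cells killed by hid may leave no signal, so cross each driver to UAS-GFP.nls alone and look for green nuclei outside the glands.

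Third, we need to see the ablation. Cross each driver to a stock with both UAS-hid and UAS-GFP.nls. Since expression can change with age, inspect a few siblings from all four crosses at each instar.

Fourth, the counts must be comparable. Rear about 50 hatchlings per cross at 25°C on fresh, moist yeast paste, with no heat shock. Keeping under 30°C is a prudent margin against general Gal4 induction, and the paste is a sufficient diet, whether or not it is a required one. Count the puparia, leaving any larvae removed for inspection out of the denominator.

Accept the intended driver if its reporter is restricted to the glands, the glands vanish in time and enough animals pupariate. If it gives zero, take unheated hsp70-Gal4 forward instead.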